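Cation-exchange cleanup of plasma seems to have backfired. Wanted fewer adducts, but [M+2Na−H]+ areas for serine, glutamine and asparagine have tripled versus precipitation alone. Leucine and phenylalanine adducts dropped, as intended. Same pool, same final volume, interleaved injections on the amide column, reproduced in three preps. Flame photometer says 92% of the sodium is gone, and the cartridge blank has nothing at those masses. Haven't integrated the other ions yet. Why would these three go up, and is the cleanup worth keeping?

Most likely the cleanup relieved ion suppression, which can raise adduct areas even as their share of the signal falls. These three probably elute in the tail of the broad sodium band, and the remaining 8% (about 11 mM in plasma terms) is still plenty to form adducts. Leucine and phenylalanine elute earlier and are probably less suppressed, so they mainly lose adducts.

Integrate [M+H]+, [M+Na]+ and [M+2Na−H]+ in your existing files.

- If [M+H]+ rose, the cleanup is helping, so keep it despite the larger adducts.
- If [M+H]+ stayed flat or fell, the sodium band may have shifted onto them. Overlay the sodium formate clusters at m/z 91, 159 and 227, then adjust the gradient or add a cartridge wash.

To confirm suppression, infuse labelled standards after the column while injecting each extract and a solvent blank.

Decide on protonated signal-to-noise and precision, and check recovery by spiking before and after cleanup, especially for cations such as arginine and choline. If these disappoint, use diluted precipitation extracts with labelled standards.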